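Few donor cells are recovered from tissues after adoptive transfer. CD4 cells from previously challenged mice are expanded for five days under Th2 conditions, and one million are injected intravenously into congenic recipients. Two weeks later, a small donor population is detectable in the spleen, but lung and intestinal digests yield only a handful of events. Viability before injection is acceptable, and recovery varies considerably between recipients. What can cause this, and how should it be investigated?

Most likely, few cells have persisted in those tissues. Th2 effectors contract sharply once antigen and IL-2 are withdrawn, and uninflamed lung and gut recruit them poorly. Try transferring three to five million cells, rested for one to two days in IL-7 at 5 to 10 ng/mL, and challenge recipients with the original antigen or infection the next day. Polyclonal expansion can dilute the relevant clones, so expand with antigen if possible.

Next comes loss during digestion, especially in intestine. Poor host CD4 yields point to this. Shorten the digest, add DNase, and acquire the whole sample with counting beads. Digest half a spleen alongside to check for loss of CD4 or congenic staining, particularly with dispase.

Inconsistent injections could explain the variability. Filter and remix the cells, record doubtful injections, and bleed on day one. Rejection is also possible, so check the background strain and avoid putting male cells into females.

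To separate these, harvest challenged and unchallenged recipients on days 3, 7 and 14, including spleen and draining nodes. Low numbers everywhere early suggest delivery or early death, a later fall suggests contraction or rejection, and good splenic recovery with empty tissues suggests homing or extraction. Intravenous anti-CD45 three minutes before euthanasia distinguishes circulating cells.

If homing looks poor and the donors were helminth-infected, try five days in IL-2 (100 U/mL) and IL-33 (25 ng/mL) alone. This gives ST2+ cells resembling tissue Th2 cells, whereas anti-CD3/CD28 or antigen gives mostly ST2-negative ones. Whether they settle better is unproven, so transfer both preparations in parallel.

If recovery stays poor, use OT-II cells with ovalbumin challenge, or Rag-deficient hosts if homeostatic proliferation is acceptable.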